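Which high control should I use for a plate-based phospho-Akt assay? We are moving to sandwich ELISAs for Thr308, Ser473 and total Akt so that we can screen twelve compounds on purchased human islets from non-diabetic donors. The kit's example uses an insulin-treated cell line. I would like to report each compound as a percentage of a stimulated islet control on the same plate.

Make the high control IGF-1 plus MSDC-0160. Purchased human islets are often resistant to both insulin and IGF-1, possibly from the stress of isolation, transport and culture. Continuously active mTOR/S6K1 feeds back on IRS proteins, disconnecting the receptor from Akt. Copying the kit's example could leave almost no assay window, making your percentages mostly noise. MSDC-0160 activates AMPK and reduces mTOR activity, which can let the ligand work again.

1. Give the islets a night at 37°C in CMRL-1066, 10% serum and approximately 5 mM glucose.
2. Transfer 150 handpicked islets into 1 mL of the same medium for each treatment. You need not starve them.
3. Prepare vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 and 50 µM), and IGF-1 with each sensitizer concentration. Leave out lithium, which can block the rescue.
4. Incubate at 37°C for 90 minutes.
5. Rinse cold, then sonicate in kit-compatible lysis buffer supplemented with phosphatase and protease inhibitors.
6. Calculate phospho-Akt/total Akt for each site and divide by that donor's vehicle value. Adopt the smallest sensitizer dose at which the combination clearly exceeds vehicle and IGF-1 alone at both sites.
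7. Verify that phospho-S6 (Ser235/236) decreases against total S6, and adjust the dose if it does not. Pretreating an extra sample with the PI3K inhibitor LY294002 should eliminate the Akt increase.
8. Assay every compound with and without IGF-1, or you may miss sensitizers. Challenge the restored response with any suspected inhibitors.

Rapamycin can also relieve the feedback, but it reverses poorly and may inhibit mTORC2, which phosphorylates Ser473.

Support for this approach is thin, and findings vary among groups. Measure the window in your own preparations before screening, alongside a brief IGF-1 pulse on starved islets. Should ligand alone give a dependable window, skip the sensitizer.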